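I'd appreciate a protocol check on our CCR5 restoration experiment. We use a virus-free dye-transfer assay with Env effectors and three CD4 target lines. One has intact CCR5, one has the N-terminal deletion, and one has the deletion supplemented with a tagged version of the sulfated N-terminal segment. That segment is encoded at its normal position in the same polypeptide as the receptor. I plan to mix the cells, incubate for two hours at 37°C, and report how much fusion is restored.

Your schedule is suitable. Direct coculture can understate restoration when the N-terminus is supplied as a separate, soluble peptide. In that arrangement, the truncated receptor appears to engage slowly and only once peptide is bound, so the cells benefit from about two hours near 27°C with peptide before warming. Your segment is part of the receptor chain, in its usual place. There is no assembly with free peptide to wait for, and you can proceed as you would with any tagged CCR5.

1. Measure surface CD4 and CCR5 on all three lines. Use a CCR5 antibody against an extracellular loop so that it recognizes the deletion too. Match the levels if you can, and report them either way.

2. Load effectors and targets with distinguishable dyes, and wash away the free dye.

3. Combine the cells at the same density and ratio for every line, in replicate wells.

4. Set up controls using effectors without Env, and others with a saturating gp41 fusion inhibitor present from mixing. Both should show essentially no dye transfer.

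5. Incubate directly at 37°C for two hours, then image all wells with identical settings.

6. Count fused cells and unfused targets that touch an effector, preferably without knowing which line you are scoring. Calculate F by dividing the fused count by the sum of the two counts.

7. Express percent restoration as 100 × [F(tagged construct) − F(deletion)]/F(intact).

8. Repeat on separate days, and report the mean and spread along with the incubation time.

If the tagged construct falls short of intact CCR5, look first at its surface expression and at whether the tag disturbs sulfation or Env binding.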